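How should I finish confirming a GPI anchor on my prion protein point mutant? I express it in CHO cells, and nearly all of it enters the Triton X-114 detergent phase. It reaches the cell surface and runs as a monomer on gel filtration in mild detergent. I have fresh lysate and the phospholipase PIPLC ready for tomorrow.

Run the ordinary digest on native lysate. Incubate matched aliquots with and without PIPLC, separate at 37°C, and blot equal proportions of both phases. Enzyme-dependent loss from the detergent phase supports an anchor, even if the aqueous gain is faint. Reprobe for a known anchored protein to check the enzyme.

Guanidine pretreatment is useful when a protein aggregates, since its lipid may be buried and leave it looking unanchored. Yours is monomeric and already enters the detergent. Denaturing would only introduce something that you must wash out before PIPLC can work.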